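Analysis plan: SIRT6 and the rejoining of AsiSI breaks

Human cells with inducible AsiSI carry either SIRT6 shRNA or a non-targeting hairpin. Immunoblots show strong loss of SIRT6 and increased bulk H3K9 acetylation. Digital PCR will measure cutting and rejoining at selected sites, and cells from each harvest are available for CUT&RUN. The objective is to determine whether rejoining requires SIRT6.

Rejoining will be interpreted only after depletion has been assessed at each break. A small surviving pool can supply damaged sites even while bulk acetylation rises.

Sampling. We will harvest before induction, at its end, and 4, 16 and 24 hours later, adjusting these times to recruitment in the non-targeting line. Late harvests will be retained because delayed arrival resembles absence in early samples.

Measurements. CUT&RUN for SIRT6, H3K9ac, total H3 and IgG will use identical antibodies in both lines and spike-in scaling. We will quantify windows flanking each cut and a distant locus, identify recruitment against uncut cells, and confirm comparable cutting.

Calculation. At each time, residual occupancy equals (knockdown signal minus its IgG) divided by (control signal minus its IgG), provided the control clearly exceeds background. H3K9ac will be divided by H3.

Interpretation. No universal depletion threshold exists, so occupancy and activity must agree. Normal rejoining will support dispensability only where SIRT6 stays near background and acetylation stays elevated throughout. Reduced or late recruitment will leave the requirement unresolved and prompt a degron experiment with the same measurements.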